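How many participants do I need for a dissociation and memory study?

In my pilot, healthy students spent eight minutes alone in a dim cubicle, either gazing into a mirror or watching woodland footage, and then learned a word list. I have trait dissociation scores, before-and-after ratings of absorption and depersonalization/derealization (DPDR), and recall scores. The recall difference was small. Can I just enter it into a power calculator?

Passively watching nature footage alone in dim light can itself raise DPDR in people with average or high trait dissociation. Your pilot may therefore compare two inductions and understate the effect. Required sample size scales with 1/d², where d is the standardized difference, so halving the gap quadruples recruitment.

First estimate the woodland group's own DPDR change at low, average, and high trait scores. If it rises, similar recall cannot show that dissociation leaves memory alone.

Then pilot a control in which people read a neutral factual article for eight minutes in the same cubicle and lighting. Collect trait scores on another day. Rate DPDR and absorption separately at baseline, after the eight minutes, and after a short, immediate memory task. Reading can still raise absorption, and its support is limited, so confirm that DPDR stays roughly flat.

Power the main study for mirror versus reading, using the smallest d you care about. For 80% power at a two-sided alpha of .05, allow about 16/d² people per group.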